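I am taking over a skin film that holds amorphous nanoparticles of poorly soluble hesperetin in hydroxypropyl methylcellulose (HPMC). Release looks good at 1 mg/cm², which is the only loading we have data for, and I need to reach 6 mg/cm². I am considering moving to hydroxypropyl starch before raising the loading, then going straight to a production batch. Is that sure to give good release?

Ordinarily I would scale up the low-loading result, but that assumes more drug in means at least as much drug out. In HPMC films of curcumin–chitosan nanoparticles, higher loading can reduce the absolute mass released, sometimes by more than half, while entrapment, weight and thickness give no warning. That is a risk for hesperetin if I stay with HPMC.

Is starch sure to work for me? No. It restores release for those curcumin particles, where a plasticizer swap and small polymer additions fail, but the reason is unsettled and my drug is different. It also has drawbacks in that formulation, including greater thickness, a narrow miss on content uniformity and some crystallization in accelerated storage. My HPMC might be perfectly adequate.

I will therefore test HPMC at 6 mg/cm² beside 1 mg/cm², comparing mass and percentage. If release collapses, I will repeat both under verified sink conditions and assay filtered medium, unfiltered medium and extracted spent film. If the collapse vanishes or the missing drug turns up as solids in the medium, I will fix the assay. Only if hesperetin stays in the film will I try starch, testing it at 6 mg/cm² before ordering production.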